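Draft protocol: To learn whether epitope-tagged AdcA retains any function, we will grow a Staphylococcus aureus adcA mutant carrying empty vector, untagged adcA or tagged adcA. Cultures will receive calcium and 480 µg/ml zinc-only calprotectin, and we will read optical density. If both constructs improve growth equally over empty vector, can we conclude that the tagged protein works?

Comments: A partial version of a stress can exaggerate reliance on one pathway. This variant leaves manganese and iron unbound, probably hindering metallophore-mediated zinc uptake, so it can overstate AdcA's importance against native calprotectin.

That would mislead only if you were estimating that importance. You are asking whether a tagged protein functions, and an inactive one would not rescue growth, whatever made the cells need it. Your conclusion would stand, so proceed.

1. Grow all three strains with and without the variant.
2. Subtract blanks and divide treated by untreated density.
3. If both constructs outperform empty vector equally, report that tagged AdcA is functional in this assay.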